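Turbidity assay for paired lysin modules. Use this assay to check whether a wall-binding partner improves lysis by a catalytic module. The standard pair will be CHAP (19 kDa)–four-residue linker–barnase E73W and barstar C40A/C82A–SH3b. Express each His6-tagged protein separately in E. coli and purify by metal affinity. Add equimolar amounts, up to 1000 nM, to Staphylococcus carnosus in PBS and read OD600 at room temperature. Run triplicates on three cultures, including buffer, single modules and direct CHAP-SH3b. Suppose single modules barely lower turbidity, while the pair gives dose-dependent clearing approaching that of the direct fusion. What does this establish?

Let's follow a CHAP molecule into the well. Alone, it meets the wall briefly and cuts too rarely to clear the suspension. With its partner present, its barnase should capture barstar within seconds at the upper concentrations, and SH3b can then hold it near its substrate.

Could the four-residue linker obstruct that capture? Barnase and barstar bind extraordinarily tightly. Even allowing for weakening by the mutations, affinity would have to slip toward hundreds of nanomolar to leave much protein unpaired at our upper doses. Severe obstruction would give us something like the single-module result, whereas we see nearly the activity of the fusion.

Could the modules help each other without joining? SH3b does not cut the wall, so it would have to make it far more susceptible to free CHAP just by binding. That is much less likely than tethering. Competition with excess free barstar would test it directly.

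Now we take the bacterium's view. It waits in PBS at room temperature, barely growing but still under turgor, so sufficient wall damage will burst it. Settling or spontaneous autolysis could lower turbidity, but would also appear in the buffer and single-module wells, and the single-module wells barely change.

We can therefore conclude that the wall-binding partner substantially improves lysis by the CHAP module, and that the separately produced pair recovers most of the direct fusion's activity, very probably through barnase–barstar assembly. This holds for S. carnosus in PBS over the tested range; quantifying killing would take viable counts.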